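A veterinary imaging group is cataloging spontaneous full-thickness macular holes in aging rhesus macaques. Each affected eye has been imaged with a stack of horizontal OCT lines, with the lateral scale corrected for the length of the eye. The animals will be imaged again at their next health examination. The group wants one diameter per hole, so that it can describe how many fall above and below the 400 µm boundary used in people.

Most people would measure the widest horizontal slice. But model the hole's waist as an ellipse with long diameter a and short diameter b, tilted θ from horizontal. Substituting the central horizontal chord h into the ellipse equation gives

1/h² = cos²θ/a² + sin²θ/b².

Since b ≤ a, it follows that h ≤ a. Tilted ovals therefore read low, however dense the lines. To recover a, center about 24 radial sections on the hole, choose the widest, and measure its narrowest gap. Meanwhile, flag readings just below 400 µm as possibly larger. Human offsets may not transfer, so scan both ways to estimate yours.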